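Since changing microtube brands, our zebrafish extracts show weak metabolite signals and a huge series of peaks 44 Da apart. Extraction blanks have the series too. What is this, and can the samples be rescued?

That is almost certainly polyethylene glycol or a related surfactant leaching from the new tubes and suppressing ionization. A spacing of 44.026 Da confirms the family. To confirm the source, compare solvent shaken in each tube brand with solvent kept in glass.

Partial rescue is realistic. Move extracts into glass, and keep metabolites that elute away from the polymer, checking internal standards for suppression. Blank subtraction cannot restore lost signal. For polar metabolites, test C18 cleanup on a spare aliquot redissolved in water, collecting the flow-through, though you will lose lipids. A fivefold dilution may help abundant compounds.

For dependable untargeted results, extract fresh larvae in the old tubes. First clean the source and flush the column to waste until blanks are clear.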